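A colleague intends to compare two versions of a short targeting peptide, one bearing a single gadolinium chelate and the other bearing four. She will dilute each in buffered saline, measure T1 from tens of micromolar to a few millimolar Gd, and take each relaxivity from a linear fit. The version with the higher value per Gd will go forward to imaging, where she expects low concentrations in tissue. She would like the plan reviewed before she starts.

The range is well chosen, but the fits could select the wrong probe. A line assumes constant r1, whereas a single-chelate peptide's r1 can roughly double over this range. The concentrated samples dominate the slope, which then flatters the dilute probe. A four-chelate version can meanwhile hold steady between the single-chelate probe's low and high values, so that the ranking per Gd reverses with concentration. She should check her own pair as follows.

1. Assay both stocks for Gd, and prepare each in triplicate at about 0.02, 0.2 and 2 mM Gd.
2. Measure T1 at one field and temperature, including replicate buffer blanks and plain Gd-DOTA at matching concentrations.
3. Replace the fit with a calculation for each sample: r1(c) = [1/T1(c) − 1/T1(buffer)]/c, where T1 is in seconds and c is in mM Gd. This change matters most.
4. Scrutinise the lowest concentration. There, 1% errors in the rates grow to around 5% in r1, and blank bias can imitate a trend.
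5. Inspect the control. If Gd-DOTA drifts too, revisit the blank and dilutions. If only a peptide rises, accept the dependence as real.
6. Use an ordinary slope for any probe whose r1 is constant within error, and report the full curve for any that varies.
7. For a comparison per molecule, multiply r1 by one or four as appropriate. The larger probe's advantage can be about halved at the concentrated end.

If a rise comes from self-association, which is the most probable source, diffusion NMR or light scattering should reveal assemblies. She should look for them, and test for free Gd, before writing that explanation down.

I recommend proceeding with the revised analysis and ranking the probes near their expected tissue concentration. She should confirm that ranking in serum, at body temperature and the imaging field, before committing animals.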